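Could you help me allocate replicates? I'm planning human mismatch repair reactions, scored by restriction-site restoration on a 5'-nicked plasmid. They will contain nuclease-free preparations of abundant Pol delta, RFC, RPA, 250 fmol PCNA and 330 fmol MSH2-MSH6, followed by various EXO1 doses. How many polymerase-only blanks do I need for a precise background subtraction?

Stray nuclease is the usual worry, but your preparations exclude it. What strikes me is that your samples contain a second clamp-binding protein and your blanks don't. More takers for a fixed supply can mean less for each. A fungus responds poorly to a bacterial signal when grown densely, possibly because each cell gets too little. If MSH2-MSH6 similarly deprives Pol delta of PCNA, you would subtract too much, however many blanks you averaged.

In budding yeast, a slight excess of Msh2-Msh6 over PCNA nearly erases strand displacement until nuclease is added, through PCNA interaction and independently of mispair binding. For human proteins that's only a suspicion. First run the polymerase mix with and without MSH2-MSH6, omitting EXO1. If it holds, product with a slow, flap-bearing fragment should fade, and extra PCNA should restore it. Either way, spend your replicates on the blank containing MSH2-MSH6.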